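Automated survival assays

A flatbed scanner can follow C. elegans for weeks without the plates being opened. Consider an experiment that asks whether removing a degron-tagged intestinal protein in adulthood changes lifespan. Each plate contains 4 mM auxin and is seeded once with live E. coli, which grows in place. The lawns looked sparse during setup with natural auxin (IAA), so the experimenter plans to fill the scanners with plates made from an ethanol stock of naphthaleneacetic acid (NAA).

This substitution should not be expected to restore the food supply. At about 4 mM, both free acids delivered in ethanol tend to support poorer lawns than NAA's potassium salt, K-NAA, delivered in water. Although the salt supplies the same active ion, formulation remains a variable, and a scanner cannot distinguish the effects of diet from those of protein loss.

Dissolve K-NAA in water at 250 mM and add 4 mL per liter of agar cooled to about 50°C. This gives 1 mM, which should be raised only if measured depletion is inadequate.

The evidence on lawns is limited and qualitative, and it leaves open whether ethanol or the acid form is responsible. Before loading worms, therefore, compare identically seeded plain, ethanol-only, IAA, K-NAA and K-NAA-plus-ethanol plates, matching the ethanol wherever it appears. If the lawns differ, supply equal amounts of concentrated bacteria.

Then pilot survival itself on both K-NAA and IAA, including solvent controls and untagged animals. The two can produce different phenotypes, and neither is reliably superior, so an unchanged lifespan on just one is insufficient grounds for dismissing the protein.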